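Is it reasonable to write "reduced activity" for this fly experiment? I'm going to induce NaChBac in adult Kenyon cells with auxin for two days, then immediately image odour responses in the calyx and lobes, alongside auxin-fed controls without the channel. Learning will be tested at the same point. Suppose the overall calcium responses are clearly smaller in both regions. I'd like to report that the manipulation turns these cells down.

Yes. The misleading case is four days of adult-only NaChBac, when Kenyon cells spike poorly and learning suffers, yet axonal and dendritic calcium looks normal. That situation calls for counting spikes against injected current at the behavioural time point. You are inducing for two days, and on that schedule spiking and overall calcium in both compartments fall together, despite the channel's reputation for exciting neurons. Your imaging therefore gives the right direction. Compare mean odour responses with your auxin-fed controls as planned, state the induction period, and report the decrease as reduced activity.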